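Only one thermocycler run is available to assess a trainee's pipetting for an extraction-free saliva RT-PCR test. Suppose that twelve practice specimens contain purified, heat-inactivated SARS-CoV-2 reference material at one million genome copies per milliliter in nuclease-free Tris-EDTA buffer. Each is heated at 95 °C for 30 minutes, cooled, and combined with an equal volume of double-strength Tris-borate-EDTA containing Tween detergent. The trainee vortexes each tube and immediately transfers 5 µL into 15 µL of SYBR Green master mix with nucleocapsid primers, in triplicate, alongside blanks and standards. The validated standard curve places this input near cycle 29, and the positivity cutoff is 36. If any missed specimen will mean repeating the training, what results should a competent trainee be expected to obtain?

One million copies per milliliter is 1,000 per microliter, and the equal volume of buffer halves that, so each 5 µL transfer delivers about 2,500 copies. Random sampling at that level varies by only about 2 percent. The seven cycles between 29 and 36 correspond to roughly a 128-fold margin, meaning that about 99 percent of the signal would have to disappear for a specimen to be missed.

Heating could damage the RNA, particularly if nucleases or divalent metals were present. Your specimens, however, contain purified material in nuclease-free buffer, with EDTA to bind the metals and no saliva to contribute enzymes. Some fragmentation may occur in 30 minutes, but short PCR targets tolerate that well. Even losing three quarters of the templates would cost only two cycles.

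EDTA carried into the reaction could bind the magnesium that the enzymes need. With standard recipes, the mixed specimen contains about 2.5 mM, which falls to about 0.6 mM after the fourfold dilution. That leaves most of the few millimolar magnesium in a typical master mix available, and the diluted borate and Tween should be tolerated. Tween can foam on vortexing, so an immediate transfer might pick up a bubble, but delivering even half the volume would add just one cycle.

SYBR Green also reports primer dimers, which could make a missed transfer look positive. Those would generally appear late and show up in your blanks as well, so they are unlikely to pass for three agreeing wells near cycle 29.

A competent trainee should therefore detect all twelve specimens, at around cycle 29 or a cycle or two later, with triplicates generally within about half a cycle of each other and blanks negative. I am confident that the chemistry leaves ample room, and that the risk of someone repeating the training because of the materials is very small. Go ahead with the run as planned.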